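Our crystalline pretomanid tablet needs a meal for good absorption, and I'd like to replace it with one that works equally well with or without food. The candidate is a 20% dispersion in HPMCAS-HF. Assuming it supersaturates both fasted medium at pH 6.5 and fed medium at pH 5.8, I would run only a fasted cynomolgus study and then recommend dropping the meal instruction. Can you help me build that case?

First compare the candidate with crystalline drug in FeSSIF V2 at pH 5.0, 5.5, 5.8 and 6.0, covering the reported intestinal range of fed monkeys. Its advantage at pH 5.8 shrinks to about crystalline solubility at pH 5.0–5.5, which your two tests would miss.

You could be reversing the food effect, since meals delay this dispersion's peak and tend to lower its exposure by roughly 30% in monkeys, for reasons still unsettled. Dose matched tablets fed and fasted, include samples between 8 and 24 hours, and base the meal instruction on that comparison.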